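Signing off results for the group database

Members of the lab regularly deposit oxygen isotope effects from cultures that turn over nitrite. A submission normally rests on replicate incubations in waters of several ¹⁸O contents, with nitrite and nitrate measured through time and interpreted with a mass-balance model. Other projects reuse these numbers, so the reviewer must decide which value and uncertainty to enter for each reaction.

1. Require bottle-by-bottle fits across about four graded waters. With rapid nitrite–water oxygen exchange, labelling can turn model error into apparent fractionation, which a combined fit disguises.

2. Examine each parameter against water δ¹⁸O, because a real isotope effect stays constant.

3. Give the nitrate term E = ⅔εoxidation + ⅓εwater equal scrutiny, because tight estimates can still drift.

4. Approve pooling only when trends are absent. Otherwise, enter the near-natural estimate as provisional, since its accuracy is unverified, and list the full range as model uncertainty.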